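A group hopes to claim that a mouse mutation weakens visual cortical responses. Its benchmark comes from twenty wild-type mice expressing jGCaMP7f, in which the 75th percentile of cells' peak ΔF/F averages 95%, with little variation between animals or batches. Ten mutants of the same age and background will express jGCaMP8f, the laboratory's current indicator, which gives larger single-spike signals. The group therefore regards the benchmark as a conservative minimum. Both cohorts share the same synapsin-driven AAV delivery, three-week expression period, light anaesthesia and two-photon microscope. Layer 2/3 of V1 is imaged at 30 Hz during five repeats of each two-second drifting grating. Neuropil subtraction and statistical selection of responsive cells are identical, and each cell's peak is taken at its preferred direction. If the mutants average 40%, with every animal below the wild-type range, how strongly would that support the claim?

A fall from 95% to 40%, with no overlap between animals, would be hard to attribute to sampling. The benchmark is stable across batches, and shared age, background, anaesthesia, expression time and microscope remove most ordinary differences between cohorts. However, every mutant carries one indicator and every wild type another, so the inference depends on whether jGCaMP8f must report the same activity with a signal at least as large.

Its advantage is established for a single spike, whereas a two-second grating at a cell's preferred direction typically evokes a train. Peak fluorescence then depends both on what each spike adds and on how much remains when the next arrives. The jGCaMP8f signal decays several times faster than that of jGCaMP7f. The slower indicator accumulates signal across the train, while the faster one falls back towards baseline between spikes. A larger response to one spike is therefore compatible with a smaller peak during sustained firing, especially in the strongly responding cells that set the 75th percentile.

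The acquisition does nothing to restore that difference. Imaging at 30 Hz can clip brief peaks, and any averaging over the five repeats will further flatten transients whose timing varies. Identical selection rules do not ensure equivalent cells either, since a more sensitive indicator may admit weak responders and lower the percentile.

Normal mice expressing jGCaMP8f could thus plausibly give values near 40%. The exact figure cannot be calculated without their firing patterns, but the benchmark cannot be treated as a minimum. Nor does consistency across ten mutants help, because an indicator effect would appear in every one of them.

The result would give very little support to the claim, although it would not show that the mutants are normal. The group should image wild-type mice, ideally littermates, with jGCaMP8f alongside the mutants and base the claim on that comparison. Only a deficit that remains with the indicator matched would be evidence of weaker cortical responses.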